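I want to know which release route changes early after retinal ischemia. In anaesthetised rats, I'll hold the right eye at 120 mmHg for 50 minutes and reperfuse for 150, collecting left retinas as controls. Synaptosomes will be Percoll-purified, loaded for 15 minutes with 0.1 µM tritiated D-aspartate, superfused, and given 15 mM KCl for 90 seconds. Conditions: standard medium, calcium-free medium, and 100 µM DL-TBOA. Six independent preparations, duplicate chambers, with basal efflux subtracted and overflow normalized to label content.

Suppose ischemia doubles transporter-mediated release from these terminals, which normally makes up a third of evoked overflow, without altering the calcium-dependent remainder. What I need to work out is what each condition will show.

The label first enters terminals through glutamate transporters, so ischemia could change how much is loaded. Normalizing to content handles that, and D-aspartate is barely metabolized, so the tritium collected still represents the tracer. It reports the cytosolic pool more directly than the vesicular one, but your premise already includes a calcium-dependent component. Terminals destroyed by ischemia are lost during purification, so the result describes the surviving ones.

Once released, label could be taken up again, in which case TBOA would raise recovery and hide its own inhibition of release. That would need substantial recapture, whereas superfusing a thin layer of synaptosomes sweeps the label away quickly. DL-TBOA is not transported, so it should not drive out label by exchange, and 100 µM should block most reversal. Add it after loading, since it would otherwise prevent uptake.

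The left retina could also respond to anaesthesia or to injury in the other eye. Anaesthesia is shared by both eyes, however, and a contralateral response would have to approach the direct effect of 50 minutes of ischemia to hide a doubling. Within 150 minutes of reperfusion, any such response is likely to be much smaller and would at most trim the contrast.

Taking control overflow in standard medium as 100, expect about 133 after ischemia, because the calcium-dependent 67 stays constant while the transporter component rises from 33 to 67. Calcium-free medium should give about 33 in controls and 67 after ischemia, showing the doubling directly. TBOA should give about 67 in both, abolishing the ischemic excess. Calcium removal will thus inhibit by two thirds in controls but only half after ischemia, although the absolute amount removed is unchanged, while TBOA inhibition rises from a third to a half. Compare the normalized overflows themselves, and that pattern will identify transporter reversal as the route that changed.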